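On a quick reading, I'd have said that the serine was dispensable: mutate it in a biotin-making enzyme, and the bacteria still grow. But it is the catalytic residue. Cells need so little biotin that a badly damaged enzyme, made in quantity, keeps them supplied.

I'd have misread the speech work too. Software set to remove vowel variation from a speaker's headphones can leave much of it in, probably through imperfect tracking and filtering, so continued corrections needn't be independent of hearing. Each time, I took "disabled" to mean zero without asking what was left.

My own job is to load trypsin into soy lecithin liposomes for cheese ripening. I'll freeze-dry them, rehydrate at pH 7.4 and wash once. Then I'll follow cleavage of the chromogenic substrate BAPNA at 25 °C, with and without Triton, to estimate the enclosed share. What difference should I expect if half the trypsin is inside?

I want to say a doubling. But my coated trypsin is inactive only by assumption, like the mutant, and my membrane is as unverified as the software. The mechanisms differ, but the error would run the same way. The baseline would read high, I'd see less than a doubling, and I'd blame the loading.

There is a closer precedent. In freeze-dried echogenic liposomes, enclosed tPA can cleave small chromogenic substrates while sheltered from its protein inhibitor. Even that varies among labs, so I can't predict a number for trypsin and must check.

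I'll titrate soybean trypsin inhibitor into intact liposomes, from a twofold molar excess until the rate stops falling. Free trypsin, and liposomes opened for five minutes with 0.5% Triton, should go nearly silent at that dose. If only the intact sample keeps making colour, I won't blame the inhibitor. I'll divide that rate by the uninhibited intact rate and record it as the protected share.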